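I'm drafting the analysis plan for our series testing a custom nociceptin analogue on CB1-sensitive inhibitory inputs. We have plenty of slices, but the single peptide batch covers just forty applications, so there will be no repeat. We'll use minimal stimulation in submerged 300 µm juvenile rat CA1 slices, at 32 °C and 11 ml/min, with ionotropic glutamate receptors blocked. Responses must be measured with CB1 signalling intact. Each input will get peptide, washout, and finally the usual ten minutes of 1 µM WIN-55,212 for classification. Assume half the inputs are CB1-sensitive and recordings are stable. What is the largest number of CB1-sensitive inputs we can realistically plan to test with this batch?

With one input per application and classification afterwards, forty applications yield about twenty CB1-sensitive inputs, with a binomial standard deviation of roughly three. That limit holds only if inputs must be chosen blind. Since slices are plentiful, any reversible test performed before the peptide could move the losses onto tissue.

WIN-55,212 is unsuitable for that purpose. It is lipophilic and clears slowly from a 300 µm slice, and fast perfusion cannot be trusted to restore baseline. Reversing it with an antagonist would violate the requirement for intact CB1 signalling.

However, the pyramidal cell can supply its own short-lived agonist. Depolarising it to about 0 mV for a few seconds releases endocannabinoid and suppresses CB1-bearing inputs, which recover within about a minute. This depolarisation-induced suppression of inhibition (DSI) is well established in juvenile rat CA1. It relies on voltage-gated calcium entry, so the ionotropic glutamate blockers do not prevent it, and brief, spaced trials leave CB1 signalling functional.

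Minimal stimulation produces failures that could mimic suppression in a single trial, but averaging several trials distinguishes the two at no cost in peptide. Some sensitive inputs will show weak DSI and be rejected. This mainly costs slices, although it means the conclusions will apply to inputs with clear DSI. False positives would waste peptide, but they should be uncommon with reproducible suppression and recovery, and the final WIN application will identify them. Recording several independent inputs at once could raise the count further, but that is too demanding to assume as the routine yield.

The plan should therefore be to screen roughly eighty or somewhat more inputs by repeated DSI, using a pipette solution with low calcium buffering, and to give peptide only to clear positives after baseline recovers. The realistic ceiling is about forty CB1-sensitive inputs, with a small risk that a few fail the final WIN confirmation.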